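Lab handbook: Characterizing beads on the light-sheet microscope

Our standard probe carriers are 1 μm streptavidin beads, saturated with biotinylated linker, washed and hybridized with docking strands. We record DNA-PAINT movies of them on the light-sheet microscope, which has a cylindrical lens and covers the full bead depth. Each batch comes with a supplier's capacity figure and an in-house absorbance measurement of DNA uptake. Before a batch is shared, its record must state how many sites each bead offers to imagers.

Count individual binding events over whole beads, and convert them to sites by simulation. Expect hundreds per bead, possibly a thousandfold below nominal capacity. That expectation rests on one bead product, so measure every batch. Absorbance cannot substitute, because it includes unreachable strands.

1. Record 100 ms frames for 30 minutes with 500 pM imager. At k_on = 10⁶ M⁻¹ s⁻¹, this gives n = k_on × c × t = 0.9 events per site. Dilute if spots overlap.
2. Locate beads by autofluorescence and isolate their clouds with DBSCAN. Reject misshapen clouds, and report the background-level fraction so that poor beads remain visible.
3. Merge consecutive-frame localizations within the mean lateral uncertainty, because one event can span several frames.
4. Simulate events E against sites N using your binding and off-rates, then invert for each bead. This corrects for unvisited and revisited sites. Expect N ≈ E/n.
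5. Check for artifacts. Half movies and another concentration should preserve N, while noncomplementary beads should give far fewer events.
6. Record the distribution as origami-equivalent accessible sites, because the on-rate is borrowed from origami.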